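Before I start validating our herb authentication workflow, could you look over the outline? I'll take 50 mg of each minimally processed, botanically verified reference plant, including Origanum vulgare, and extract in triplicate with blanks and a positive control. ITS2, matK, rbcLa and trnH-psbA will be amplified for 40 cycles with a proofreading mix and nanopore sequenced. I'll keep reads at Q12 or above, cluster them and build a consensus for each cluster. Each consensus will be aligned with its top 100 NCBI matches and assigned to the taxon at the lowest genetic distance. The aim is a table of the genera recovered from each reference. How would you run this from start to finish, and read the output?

Oregano and mint are close relatives, so could read errors turn Origanum into Mentha? Q12 allows roughly 6% error per read, but consensus removes most of that, and leftover homopolymer slips won't recreate mint's many ITS2 and trnH-psbA differences. The conserved rbcLa may tie between relatives, which just means that marker is unresolved. So I'd expect Origanum from your oregano.

I'd run it as outlined: extract, amplify each marker separately, check bands, barcode, pool and sequence. Then demultiplex, filter, trim primers, cluster and assign each consensus. Confirm that the blanks are clean and the positive is correct, then tabulate genera by marker and replicate. Each reference should return its own genus across the triplicates.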